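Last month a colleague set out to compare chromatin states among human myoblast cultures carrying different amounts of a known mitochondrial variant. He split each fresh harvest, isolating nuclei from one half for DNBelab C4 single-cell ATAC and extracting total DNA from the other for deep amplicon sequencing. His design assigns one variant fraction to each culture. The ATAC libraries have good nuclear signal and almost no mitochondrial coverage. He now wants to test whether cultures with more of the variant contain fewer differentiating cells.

The analysis can proceed with the data he has. Sparse mitochondrial coverage would defeat a design that needed each cell's own genotype. That design would require whole cells, and on C4 it would call for cold methanol, since the formaldehyde used on 10x recovers much less mitochondrial DNA there, perhaps because of crosslinking.

He needs only one value per culture, however, and it comes from total DNA that was neither crosslinked nor put into droplets. The C4 libraries need only report nuclear chromatin, for which ordinary nuclei are appropriate. He should finish as follows.

1. Confirm that the amplicon primers are specific for mitochondrial DNA, because amplifying its nuclear copies would distort the variant fraction.
2. For each culture, divide the high-quality reads carrying the variant by all high-quality reads covering that position. Use a sample lacking the variant to judge background error.
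3. Align the ATAC reads, remove duplicates and set the mitochondrial fragments aside.
4. Retain nuclei with several thousand unique fragments and clear transcription start site enrichment, and remove likely doublets.
5. Cluster all cultures together and identify differentiating cells from accessibility at muscle differentiation genes.
6. Calculate the differentiating proportion in each culture and model it against variant fraction. Treat independent cultures as the replicates, accounting for donor and batch where the design allows.
7. Report the outcome as an association among cultures. It cannot show whether the particular cells with more of the variant are the ones that fail to differentiate.

Repeating the runs with fixed whole cells would spend a large part of his reads on information that this question does not require.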